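It is easy to read "years in ethanol at room temperature" on a spider's label as "no RNA left". Yet specimens in 95% ethanol can yield thousands of gene sequences. Their dehydration probably protects the RNA, and fragments are enough for a computer to piece together.

Biochemists make a similar misjudgment about Empigen, a detergent supposed to wash away proteins held only indirectly on RNA. One group of proteins closes around the molecule like a padlock and stays on, indirect members included. In both examples, rough handling spares the bit being detected.

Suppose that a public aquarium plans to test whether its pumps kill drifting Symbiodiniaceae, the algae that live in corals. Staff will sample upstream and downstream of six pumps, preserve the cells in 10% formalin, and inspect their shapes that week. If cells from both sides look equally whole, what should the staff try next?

They too have treated their material harshly before questioning it, and such treatment can leave a telling feature behind. Formalin is their ethanol or detergent, and the feature worth seeking is whether cells admit a dye. Overlooking it could wrongly clear the pumps, because dead algae can keep their shape.

They should return to the preserved tubes. Although evidence is limited and no padlock-like explanation is known, these algae reportedly still repel trypan blue if they were alive when the formalin arrived. Those already dead turn blue. Staff should first confirm the difference with healthy and heat-killed cells, preserved for equally long. They can then stain their samples with 0.16% dye for five minutes and compare the golden-brown fraction across each pump.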